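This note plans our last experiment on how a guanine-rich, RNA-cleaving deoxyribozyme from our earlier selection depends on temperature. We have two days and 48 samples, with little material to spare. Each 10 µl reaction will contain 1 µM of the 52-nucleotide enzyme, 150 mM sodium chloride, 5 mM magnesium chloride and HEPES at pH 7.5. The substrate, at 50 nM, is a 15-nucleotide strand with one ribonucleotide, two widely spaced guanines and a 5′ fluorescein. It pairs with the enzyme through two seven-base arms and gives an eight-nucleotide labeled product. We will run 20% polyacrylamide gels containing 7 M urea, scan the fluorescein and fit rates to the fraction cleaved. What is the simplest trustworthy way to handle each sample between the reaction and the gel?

The natural choice is to stop each sample in formamide and EDTA, heat it and load it, so let's see whether anything here defeats that.

First, the reaction has to stop promptly at every temperature. Ice alone might only slow it. Adding 10 µl of stop solution containing 20 mM EDTA supplies 10 × 20 = 200 nmol of chelator against 10 × 5 = 50 nmol of magnesium. Even if our enzyme retains some activity with sodium alone, the formamide will destabilize its short binding arms. With the magnesium sequestered, brief heating should cause negligible cleavage at the ribonucleotide.

Could the guanine-rich enzyme form a quadruplex that survives urea? It might, but it is unlabeled, and our substrate's two scattered guanines make it an unlikely participant. Could the excess enzyme recapture the substrate and hold it up in the gel? Two seven-base arms should not stay paired in a warm 7 M urea gel, so we have no reason to add a competitor strand.

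Would we need to remove the salt? Mixing equal volumes leaves 150/2 = 75 mM sodium chloride, which a small load tolerates. Precipitation would cost time and could lose the short product preferentially, distorting the fraction cleaved.

That leaves what travels beside our bands. Standard loading buffer contains bromophenol blue, which runs near an eight-nucleotide strand in a 20% denaturing gel. Fluorescein will shift our product somewhat, so overlap isn't certain, but the dye could absorb some of its signal and make cleavage look lower. Leaving the dye out costs us nothing.

So we'll mix each reaction with 10 µl of dye-free 95% formamide containing 20 mM EDTA at pH 8, freeze it until needed, heat it for two minutes at 90°C and load it directly onto a prerun gel. Our one precaution is to keep tracking dye in a spare outer lane. We can be quite confident of getting two clean, quantifiable bands.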